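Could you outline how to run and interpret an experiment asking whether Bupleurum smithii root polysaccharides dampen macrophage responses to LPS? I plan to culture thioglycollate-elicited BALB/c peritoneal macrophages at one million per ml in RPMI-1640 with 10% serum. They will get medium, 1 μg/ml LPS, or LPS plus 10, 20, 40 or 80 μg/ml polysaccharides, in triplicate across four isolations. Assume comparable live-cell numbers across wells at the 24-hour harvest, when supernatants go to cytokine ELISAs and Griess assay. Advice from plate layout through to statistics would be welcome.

I'll start with what a well contains. At 200 μl, I have 200,000 macrophages, 200 ng LPS and 2–16 μg polysaccharide. Could the polysaccharide lower output simply by killing cells? Halving secretion that way would require losing roughly half of them, early enough to matter. With comparable live-cell numbers at harvest, that explanation fails.

Next I wonder whether anything runs out. RPMI supplies about 1.1 mM arginine, against a rough expectation of 10–50 μM nitrite, leaving ample room even with arginase activity. The ELISAs are more easily saturated, since TNF-α and IL-6 may reach several to tens of ng/ml against standards ending near 1–2 ng/ml. Pilot dilutions of 1:10 to 1:100 should handle that.

I also consider that 1 μg/ml LPS is roughly 10–100 times a strongly activating dose. That could conceal weak competition, so a negative result would apply only to this strong challenge, but it would not manufacture suppression.

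I would therefore go ahead. Let cells adhere for about two hours, wash, and rest them overnight. Distribute the six conditions in triplicate across inner wells, filling the perimeter with buffer and keeping vehicle and addition timing constant. Add polysaccharide-only wells to reveal intrinsic stimulation or endotoxin contamination, plus cell-free blanks. At 24 hours, clarify the supernatants, measure nitrite at 540 nm against standards in medium, and freeze aliquots for TNF-α, IL-6 and IL-10. Average the triplicates, giving n = 4, and analyse log concentrations with isolation as a block, using Dunnett comparisons against LPS alone and a dose-trend test. I would read a dose-related fall in inflammatory cytokines and nitrite as real dampening of the LPS response, with the mechanism still open.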